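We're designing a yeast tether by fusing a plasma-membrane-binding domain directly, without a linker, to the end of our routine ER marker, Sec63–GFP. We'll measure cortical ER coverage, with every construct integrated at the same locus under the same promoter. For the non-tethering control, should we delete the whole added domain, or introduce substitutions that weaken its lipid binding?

Most people would worry about unequal gene dosage, but your shared locus and promoter cover that.

Removing an anchor can also damage what remains, making tethering seem responsible for too much. The tether Ist2 can mislocalize and apparently aggregate after such a cut, probably because its long disordered tail is left dangling. Labs disagree about that, so truncations leaving such a tail need an imaging check.

Yours leaves no such tail. There is no linker to release, and the deletion simply gives back Sec63–GFP, which you already use to mark the ER. Delete the whole domain, since weakened binding might still tether somewhat. Then compare cortical coverage between the two strains as usual, with no replacement anchor or further redesign.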